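Does matching a standard identify a substance? Extracts of Trichoderma fungi can give a chromatography spot level with the plant hormone auxin that is really another metabolite. Investigators therefore also check its colour, its response to auxin's precursor, and the extract's activity in plants. Wherever molecules share a mobility, identification needs independent evidence.

Exercise

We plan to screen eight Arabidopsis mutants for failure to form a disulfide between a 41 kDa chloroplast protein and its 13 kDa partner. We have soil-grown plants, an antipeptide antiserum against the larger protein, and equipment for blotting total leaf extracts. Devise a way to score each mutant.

Solution

The tempting score is a 54 kDa band present only without reductant. That band corresponds to the auxin spot, and the Rubisco large subunit to the imitating metabolite. Every mutant might appear competent, hiding the very ones we want.

Reduction cannot serve as our independent evidence, because nonspecific signal at Rubisco can itself be stronger in unreduced samples. The evidence is sparse and the mechanism unknown, but suspect Rubisco first.

Validate the score before screening. Overlay the antibody signal on a total protein stain, and run a knockout of the 41 kDa protein without reductant. Lacking one, try preimmune serum, an unrelated antibody and secondary antibody alone. If these reproduce the band, deplete Rubisco and revalidate before scoring any mutant.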